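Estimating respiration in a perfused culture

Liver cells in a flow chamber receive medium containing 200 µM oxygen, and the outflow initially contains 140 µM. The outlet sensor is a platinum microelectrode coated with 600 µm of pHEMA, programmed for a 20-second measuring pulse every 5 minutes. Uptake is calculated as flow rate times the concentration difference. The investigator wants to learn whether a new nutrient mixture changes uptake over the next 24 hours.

The reading schedule must change before uptake can be trusted. Each pulse can raise this kind of sensor's response by roughly 0.1%, even when oxygen has time to replenish. The programmed 288 pulses could make a steady 140 µM read about 180 µM. The apparent difference would shrink from 60 to 20 µM, so unchanged cells would seem to lose two-thirds of their respiration.

Work backward from the accuracy required. A 10% error in uptake corresponds to 6 µM, or about 4% of the outlet signal. Dividing 4% by 0.1% allows 40 pulses, which means at least 36 minutes between readings. Hourly readings leave a margin and sacrifice little, since the coating needs over half an hour to register most of a change.

The gain per pulse is approximate, so verify it beforehand with at least three sensors held for 24 hours in protein-free buffer at fixed oxygen and temperature. Test fouling separately, using sparse pulses in medium beside a buffer control, because protein lowers sensitivity and can conceal the gain. Then calculate uptake from the hourly record.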